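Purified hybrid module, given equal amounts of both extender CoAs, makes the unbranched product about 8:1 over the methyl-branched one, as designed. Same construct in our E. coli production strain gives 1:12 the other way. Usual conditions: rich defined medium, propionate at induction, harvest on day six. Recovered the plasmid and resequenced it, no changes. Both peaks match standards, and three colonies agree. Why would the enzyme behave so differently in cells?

The enzyme is probably behaving the same way, but your cells aren't offering it equal amounts of the two extenders. In a strain engineered to make methylmalonyl-CoA, feeding propionate can build a large pool, while malonyl-CoA is tightly regulated and consumed by fatty acid synthesis. An eightfold preference becomes 1:12 at roughly a hundredfold excess of methylmalonyl-CoA, which is plausible, especially over six days spent mostly in stationary phase.

I'd coexpress the malonyl-CoA ligase MatB and the transporter MatC, and add 20 mM neutralised sodium malonate with your usual propionate. Malonate alone does little. Compare with and without MatBC, each with and without malonate, checking that the unbranched titre rises as well as its share. The ratio can reverse, though titre may stay modest.

While building that strain, run no propionate, a tenth, a third and your usual dose, sampling on days one, three and six. I'd expect the unbranched share to be highest with low propionate and early harvest. If propionate also supplies your starter or other modules, total production may fall. If no other module needs methylmalonyl-CoA, you can also use a host without that pathway, such as BAP1, which still provides Sfp and propionyl-CoA.

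Should the ratio barely move, measure both CoA pools by LC-MS from rapidly quenched cells to confirm that malonyl-CoA rose, then repeat the enzyme assay at those concentrations. If that fails to reproduce the reversal, spike the unbranched standard into a nonproducing culture to see whether it survives six days and your extraction.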